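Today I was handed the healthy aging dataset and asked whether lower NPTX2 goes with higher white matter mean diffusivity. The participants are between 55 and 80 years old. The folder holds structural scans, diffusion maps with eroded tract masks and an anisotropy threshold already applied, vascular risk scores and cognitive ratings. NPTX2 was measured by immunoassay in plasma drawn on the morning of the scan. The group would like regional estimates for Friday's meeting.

Before fitting anything, I ask whether something could distort both measurements at once. With proteins measured in cerebrospinal fluid, there is such a candidate. Large ventricles may dilute the protein while also inflating diffusivity through fluid in the voxels, and then I would refit each protein with ventricular volume adjusted for head size.

These concentrations come from plasma, however. Ventricular volume does not set the volume of blood in which a protein circulates, so the dilution half of that explanation is missing. I have no need to build the analysis around it. Fluid at tract edges remains an ordinary imaging concern, and I will look over the masks as I always do.

I will go ahead and fit mean diffusivity ~ plasma NPTX2 + age + sex + vascular risk in each region. Then I will inspect the residuals, correct for multiple comparisons, and report slopes with confidence intervals. If they are negative, I will present them as a cross-sectional association between lower circulating NPTX2 and higher diffusivity.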